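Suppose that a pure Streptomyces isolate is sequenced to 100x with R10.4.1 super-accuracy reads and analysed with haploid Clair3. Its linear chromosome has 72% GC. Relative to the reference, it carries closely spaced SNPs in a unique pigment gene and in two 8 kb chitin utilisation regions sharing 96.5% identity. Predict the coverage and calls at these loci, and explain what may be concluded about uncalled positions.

All three loci are rich in variants, but two also resemble each other. Either property alone is usually manageable. Together, they can make a read fit another locus as well as its own. Misassigned reads then weaken the majority on which a call depends.

The pigment gene should therefore be called accurately. The chitin regions may exchange reads, keeping coverage near 100x while real SNPs appear as mixtures of true and reference bases. Clair3 may omit these even as it calls adjacent ones. Failure is not certain, but it would make the isolate seem closer to the reference than it is.

Uncalled positions in these repeats cannot be declared identical on the strength of normal depth. The analyst should compare their allele fractions with single-copy noise, noting whether one allele belongs to the other region. Medaka, with the matching basecaller model, is worth running on the little evidence available, whereas agreement among most other callers means little. Each region then needs a consensus from flank-anchored reads or a spanning assembly. Until then, the report for those stretches should read "no variants called; sequence unresolved in a variant-dense repeat."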